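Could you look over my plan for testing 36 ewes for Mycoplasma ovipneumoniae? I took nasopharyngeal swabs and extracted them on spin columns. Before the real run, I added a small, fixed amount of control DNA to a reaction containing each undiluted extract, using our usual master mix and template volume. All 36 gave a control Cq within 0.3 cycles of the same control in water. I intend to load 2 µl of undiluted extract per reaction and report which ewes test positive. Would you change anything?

Go ahead with undiluted DNA. Sheep swab extracts, especially mucus-laden nasal ones, can inhibit qPCR even after column purification, and a 1:10 dilution can then uncover several times more positives. That would show up as a delayed or missing signal from added control DNA. Your control amplified on time in every extract, so there is no sign of any delay to relieve. Diluting would cost about 3.3 cycles and lose weak positives. You have also sampled the better site. Run your usual positive and negative controls, and report the specific amplifications as planned.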